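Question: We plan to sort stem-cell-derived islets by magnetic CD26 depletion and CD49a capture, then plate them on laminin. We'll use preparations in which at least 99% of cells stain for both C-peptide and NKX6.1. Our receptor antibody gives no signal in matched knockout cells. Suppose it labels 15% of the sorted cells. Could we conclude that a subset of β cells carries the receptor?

Best answer: Most people would question the antibody, but your knockout control deals with that.

The subtler issue is that a selection marker may gather more than one cell type, lending the traits of one to another. The mouse vessel marker Cdh5, for example, also picks out nerve-sheath cells in skin. Your sort can bring along enough δ cells to explain a 15% subset. That varies between labs, and a fraction with many unidentified cells should be checked for insulin and somatostatin.

But this explanation needs a sizeable non-β population, and you will have identified 99% of the cells independently of the sort. Even if every remaining cell carried the receptor, that would cover only one of your fifteen percentage points. So yes, go ahead without further staining, and report the receptor in a subset of your β cells.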